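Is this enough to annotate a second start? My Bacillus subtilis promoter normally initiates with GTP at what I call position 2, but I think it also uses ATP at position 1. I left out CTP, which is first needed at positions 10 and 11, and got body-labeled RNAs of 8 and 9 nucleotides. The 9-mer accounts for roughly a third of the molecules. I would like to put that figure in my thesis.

Your two CTP positions are adjacent, just like your starts. Contaminating CTP or misincorporation can carry the usual transcript through position 10, leaving it stalled before 11 as a 9-mer. Upstream use could thus be anywhere from nothing to a third.

Swap the body label for [γ-32P]GTP, which marks the downstream transcript's 5′ end. Avoid phosphatase, and run inactive polymerase alongside to catch kinase labeling. If the 9-mer lights up only with active enzyme, it contains read-through RNA, which must be subtracted before you claim any share for position 1.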